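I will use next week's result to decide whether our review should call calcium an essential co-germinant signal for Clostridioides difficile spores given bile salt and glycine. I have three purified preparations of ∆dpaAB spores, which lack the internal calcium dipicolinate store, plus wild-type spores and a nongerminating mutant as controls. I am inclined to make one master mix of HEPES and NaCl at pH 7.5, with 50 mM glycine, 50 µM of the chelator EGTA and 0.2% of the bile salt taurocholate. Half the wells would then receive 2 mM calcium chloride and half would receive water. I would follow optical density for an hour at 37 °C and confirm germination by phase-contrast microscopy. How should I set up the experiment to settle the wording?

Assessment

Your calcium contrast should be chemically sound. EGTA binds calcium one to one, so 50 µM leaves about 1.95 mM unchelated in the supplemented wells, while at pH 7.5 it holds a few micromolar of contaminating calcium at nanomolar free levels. But does that contrast isolate a signal? The mutant has no store with which to overwhelm the chelator, so its water wells would lose even the traces that an enzyme might require. They could then stay dormant whether or not calcium is needed as a trigger.

Reasoning only raises that possibility, and the evidence that it matters in this organism is experimental and still sparse. Low micromolar EGTA does tend to block germination, while calcium acts as the sole co-germinant only in the millimolar range. The trace role looks like that of a cofactor, though this is inferred.

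Leave EGTA out and compare ordinary buffer, labeled "no added calcium," with buffer containing 2 mM. Because these spores give weak optical density changes, rely on microscopy counts against the nongerminating mutant. Test depletion separately with an EGTA titration and equimolar calcium add-back near 5 µM, including calcium alone. I expect, with reasonable confidence, some germination in ordinary buffer. Your review should then avoid calling the signal essential, without claiming that germination is calcium-independent.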